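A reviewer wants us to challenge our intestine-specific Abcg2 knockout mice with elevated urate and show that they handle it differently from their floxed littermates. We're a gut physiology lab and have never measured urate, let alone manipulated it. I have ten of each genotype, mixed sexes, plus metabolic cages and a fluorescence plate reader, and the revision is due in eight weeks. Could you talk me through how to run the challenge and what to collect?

I would run an acute challenge with potassium oxonate, which blocks the uricase that keeps mouse urate low, and measure urate in plasma, urine and the gut lumen. You would expect knockouts to show less intestinal secretion, with higher plasma or urinary urate. Renal compensation can hide the plasma difference, so the gut measurement matters most.

Submit the ethics amendment now and order a fluorometric uricase assay, such as Amplex Red, plus an enzymatic creatinine kit. Pilot on a few spare mice, giving 250 mg/kg oxonate intraperitoneally at 10 mL/kg, freshly suspended in sterile 0.5% carboxymethylcellulose. Aim for roughly doubled plasma urate at one to two hours. If the rise is weak, add hypoxanthine at about 100 mg/kg, also injected, since oral purines would confound the luminal measurements.

Around week three, acclimate the mice to the metabolic cages and collect baseline urine and plasma. A few days later, challenge them and take about 20 µL of tail blood at zero, one, two and four hours. Collect urine over six hours, on a separate challenge day if handling causes losses, for urate and creatinine.

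After two weeks' recovery, repeat the dose for a terminal experiment. Under anesthesia on a warming pad, rinse and tie off about 5 cm of ileum with its blood supply intact, and fill it with 0.3 mL of warm buffered saline. Recover the fluid after 30 to 60 minutes, with a matching plasma sample. Express secretion per centimeter per minute, relative to plasma urate, and keep ileum and kidney to confirm selective Abcg2 deletion. Fecal urate is a poor substitute because bacteria degrade it.

Chill and spin blood immediately, and never collect it after CO2, because both delay and hypoxia inflate urate. Warm and dilute urine before spinning to redissolve precipitate, and check gut samples with spikes and blanks lacking uricase. Balance genotypes across days, work blinded, and include sex as a covariate. That leaves about two weeks for analysis and writing.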